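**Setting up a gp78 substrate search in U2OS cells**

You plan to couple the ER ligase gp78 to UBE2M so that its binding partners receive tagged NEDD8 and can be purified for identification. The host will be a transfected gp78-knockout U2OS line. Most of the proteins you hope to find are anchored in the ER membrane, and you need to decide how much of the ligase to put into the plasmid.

Clone three fusions: CUE alone, CUE+G2BR and the complete protein minus its RING. Keeping the membrane region seems safest, but that construct labels weakly even though it is expressed. The two short cytosolic constructs label more and modify the membrane-anchored substrate FAF2, which the long one does not detectably do. The reason is unknown.

Compare them by blot against unfused gp78, checking expression, total NEDD8 conjugates and FAF2 modification. Screen those that increase total conjugates and also modify FAF2. If none does both, redesign first.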